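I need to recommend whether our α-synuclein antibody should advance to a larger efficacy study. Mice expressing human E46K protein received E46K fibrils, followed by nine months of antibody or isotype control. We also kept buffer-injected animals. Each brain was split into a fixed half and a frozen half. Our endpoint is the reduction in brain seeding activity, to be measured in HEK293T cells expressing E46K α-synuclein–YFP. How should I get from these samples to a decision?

First, switch the endpoint assay to full-length α-synuclein–YFP containing A53T as well as E46K. Your present reporter may read background in both treatment arms, making even an effective antibody look useless. The suspected cause is that these seeds grow too slowly to persist in dividing cells. E46K should let the reporter take on their fold, while A53T accelerates aggregation.

The evidence for this is narrow, so qualify the assay before comparing arms. Pick isotype-treated brains with confirmed inclusions and run them on both reporters beside buffer-injected brains. A response to pure fibrils is insufficient validation.

Run the cohort on the line that gives clearer separation. At about four days, calculate total aggregate fluorescence per cell relative to that line's buffer-brain background. Confirm that the maximum leftover inoculum per well is far below your fibril detection limit.

Finally, estimate the antibody-to-isotype ratio and its confidence interval, treating each mouse as one replicate. A convincing reduction, supported by staining and insoluble α-synuclein blots, favors advancing. If inclusion-rich isotype brains give no signal, this endpoint cannot judge the antibody.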